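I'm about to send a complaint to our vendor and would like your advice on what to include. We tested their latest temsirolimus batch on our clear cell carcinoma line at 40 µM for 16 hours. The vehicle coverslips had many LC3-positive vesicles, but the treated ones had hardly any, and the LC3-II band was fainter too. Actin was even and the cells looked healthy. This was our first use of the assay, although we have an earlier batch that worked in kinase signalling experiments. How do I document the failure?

The batch may be working, so delay the complaint. Inactive material should leave cells resembling vehicle. In a line with brisk resting autophagy, active temsirolimus can make lysosomes consume LC3-II faster than it is replaced. This has a narrow evidence base, and reduced formation would look similar, so test it directly.

Put the earlier batch beside the new one under unchanged culture conditions. Include vehicle, and duplicate all three treatments with 40 µM chloroquine. Watch for cell death, as 16 hours is close to when the combination can become toxic.

For each, record LC3-II over actin and the percentage of at least 200 cells carrying more than 20 vesicles. Three independent repeats with the earlier batch will give you the expected direction and spread relative to vehicle.

If both batches reduce LC3 comparably, chloroquine prevents the loss, and phospho-S6/total S6 collapses with drug alone, keep the shipment. If only the earlier batch does this, quarantine the new one and retest before writing. Draw no conclusion if the earlier batch fails or chloroquine by itself causes no build-up.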